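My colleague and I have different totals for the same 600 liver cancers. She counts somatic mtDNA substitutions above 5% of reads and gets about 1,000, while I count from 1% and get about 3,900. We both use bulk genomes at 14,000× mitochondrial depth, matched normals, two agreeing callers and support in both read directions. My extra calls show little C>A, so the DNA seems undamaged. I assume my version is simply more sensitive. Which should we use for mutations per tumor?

Real somatic mtDNA mutations have a recognizable signature, consisting mostly of C>T on the heavy strand and T>C on the light strand. If your extra 2,900 calls reflect better sensitivity, they should carry it too. Until you have shown that, use your colleague's cutoff.

Your filters cannot settle the matter, because a systematic error can persist at high depth, convince two callers, appear in both directions and narrowly miss the cutoff in the normal. Scarce C>A argues only against oxidative damage. Artifacts at 1–5% can instead appear as T>G.

1. Agree on one comparison set. It should contain two-caller variants exceeding 5% in the cancer, below 1% in its normal, and backed by at least two reads per strand, with positions 513–525 and 3105–3109 masked.

2. Verify the signature in that set by plotting each substitution by strand and trinucleotide context. Keep the control region apart because it has the opposite bias.

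3. Split your additional calls into 1–2%, 2–3% and 3–5%, and set their plots beside it. Check whether strand bias fades and whether T>G or other transversions become commoner toward 1%.

4. For a substitution in excess, call its fraction p in the low group and r in the comparison set. At least about (p − r)/(1 − r) of that group is then artifact. This rough bound assumes that true mutations look alike at all heteroplasmies, and deleting only T>G calls may leave other errors behind.

5. Adopt a lower cutoff only if every group it admits retains the signature. Otherwise report the count above 5%, currently about 1.7 per tumor, and describe the abnormal groups as unresolved.

6. Cross-check that burden and any repeatedly mutated positions against other liver cancer cohorts.

The cause and exact rate of this artifact are not established, and your workflow may behave differently. If the low-level mutations themselves interest you, retest a subset in fresh, error-corrected libraries.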